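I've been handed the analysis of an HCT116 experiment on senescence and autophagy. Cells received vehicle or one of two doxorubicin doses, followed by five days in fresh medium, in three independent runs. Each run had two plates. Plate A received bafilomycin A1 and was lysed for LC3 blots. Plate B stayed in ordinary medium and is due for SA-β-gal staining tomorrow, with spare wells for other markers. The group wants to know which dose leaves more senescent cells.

I should stain plate B for SA-β-gal and score it in the usual way. The mention of bafilomycin made me check the plate map, because cells exposed to it can lose this lysosomal stain for at least a week after washout while still looking senescent. For such cells I would leave the stain out of the definition and use size, arrest markers and DNA content. Here the inhibitor went only onto plate A, which became lysate. None of the cells I am scoring has met it.

These are my steps.

1. Today I will add EdU to the spare wells so that they have 24 hours of labeling. I will also check confluence, since crowded controls can turn blue without being senescent.
2. Tomorrow I will count cells from one spare well per condition, then rinse the staining wells with PBS and fix them briefly according to the kit instructions.
3. After washing, I will add fresh X-gal solution at pH 6.0, seal the plate and leave it overnight at 37 °C without added CO₂, which would shift the pH. Every condition gets the same incubation time.
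4. I will photograph random fields, hide the labels and score at least 200 cells per well against one fixed standard of blueness.
5. I will divide blue cells by all cells scored, then multiply by the cell count to get positive cells per well. The higher dose could give a larger percentage while leaving fewer survivors.
6. I will check for raised p21 and reduced EdU incorporation, as I would for any senescence claim.
7. I will compare the doses using the three runs as my replicates.

The report will give SA-β-gal-positive percentages and numbers as the main result, with the arrest markers alongside.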